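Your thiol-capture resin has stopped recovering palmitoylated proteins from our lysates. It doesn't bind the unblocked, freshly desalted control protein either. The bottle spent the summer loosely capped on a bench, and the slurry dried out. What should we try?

Replace the resin. Drying can irreversibly damage the beads, and months of warmth can degrade their reactive groups. Failure with your unblocked, desalted control points to the capture step, so leave the lysate protocol alone for now.

1. Confirm that the control has free thiols using Ellman's reagent. If it has oxidized, reduce it and desalt thoroughly, since residual DTT or TCEP consumes the resin's binding sites.

2. If this is a pyridyl disulfide resin, swell a little in buffer for 30 to 60 minutes, wash it, and add 20 mM DTT. Active groups release a product that absorbs at 343 nm. Little signal over a DTT blank means it is spent, while a good signal justifies one more binding test.

3. Compare fresh and old resin using the control, mixing for two hours at room temperature at pH 7.5 with 1 mM EDTA. Run the input, flow-through and DTT eluate on a gel. If both fail, remake the buffer and check for reductant carryover.

4. Once the control binds, return to lysates with and without fresh, neutral 0.5 M hydroxylamine.

While you wait, keep samples at −80 °C, or use acyl-biotin exchange if you have biotin-HPDP and streptavidin beads. Store the new slurry tightly capped at 4 °C, covered by its storage liquid.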